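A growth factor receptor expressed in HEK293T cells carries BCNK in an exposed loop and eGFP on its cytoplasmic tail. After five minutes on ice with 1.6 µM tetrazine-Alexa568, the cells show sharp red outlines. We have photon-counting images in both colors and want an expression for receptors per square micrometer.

Each pixel collects C = NBτ photons on average, where N counts fluorescent molecules, B is molecular brightness and τ is dwell time. With R receptors and labeled fraction f:

C(dye) = fR × B(dye) × τ.

Solution kinetics, f = 1 − exp(−k[dye]t), would predict at least half. On cells, however, a burst lasting one or two minutes gives way to a slow rise, leaving f near 0.2. Extra dye, time or warmth brings diminishing returns, and extra dye can injure cells.

We therefore need a second equation. About 80% of eGFP fluoresces, so:

C(eGFP) = 0.8R × B(eGFP) × τ.

Dividing, with both signals unsaturated and identically masked, gives:

f = 0.8 × C(dye) × B(eGFP) / [C(eGFP) × B(dye)].

Obtain each B as count rate per particle by solution fluorescence correlation spectroscopy at the imaging settings, first unquenching the dye with 500-fold excess BCNK for 30 minutes. Equatorial density is then R/(πw₀z₀), using the lateral and axial focal radii.

Labeling yields differ between laboratories, so solve for your own f.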